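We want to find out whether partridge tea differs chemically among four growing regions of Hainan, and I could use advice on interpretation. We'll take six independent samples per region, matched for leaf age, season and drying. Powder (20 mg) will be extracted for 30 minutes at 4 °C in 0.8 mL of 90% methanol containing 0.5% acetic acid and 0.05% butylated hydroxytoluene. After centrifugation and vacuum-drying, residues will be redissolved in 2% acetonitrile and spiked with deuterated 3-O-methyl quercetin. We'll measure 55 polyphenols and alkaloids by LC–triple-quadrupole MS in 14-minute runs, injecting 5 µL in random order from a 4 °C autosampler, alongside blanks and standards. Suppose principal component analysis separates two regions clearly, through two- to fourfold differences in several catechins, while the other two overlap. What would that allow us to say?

Let's trace a catechin from leaf to detector and ask where a false regional difference could enter. Cold, acidified methanol with antioxidant extracts and preserves catechins well. The internal standard arrives after extraction and drying, so it cannot correct earlier losses, but those would have to differ two- to fourfold by region. With matched leaves handled identically, that is unlikely.

Next we redissolve in 2% acetonitrile. This could leave hydrophobic aglycones behind, and might give imperfect recovery of the methylated quercetin standard. Catechins are reasonably water-soluble, though, and a problem with the standard would shift all normalised compounds together. We can check that its raw peak area does not track region.

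Finally, co-eluting material could suppress ionisation, or abundant catechins could saturate the detector. Severalfold regional suppression of several peaks is improbable in such similar extracts, while saturation would tend to shrink real differences. Random injection order also keeps drift from following region.

So we could say that tea from those two regions differs in its measured chemical profile, with catechins as major contributors. Principal component analysis never sees the region labels, so it has not been trained to produce that separation. For the overlapping pair, we can say only that the plotted components do not distinguish them, since they may differ on later components or in unmeasured compounds. Our result would link chemistry to origin under these harvest conditions, leaving open whether soil, climate or plant genetics is responsible.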